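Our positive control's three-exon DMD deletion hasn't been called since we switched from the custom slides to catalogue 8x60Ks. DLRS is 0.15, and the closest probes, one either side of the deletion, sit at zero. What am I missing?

The catalogue design almost certainly has no probes inside your deletion. If the closest probes lie on either side of it, they are measuring normal DNA and should read zero. An 8x60K has probes tens of kilobases apart on average, so three DMD exons can easily fall into a gap that your custom design covered. Your DLRS of 0.15 is good, and neither relabelling nor lowering the threshold will recover the call.

To confirm this, load both designs' probe coordinates from SureDesign into a genome browser alongside the deleted interval from your old result. Make sure all three use the same genome build, since a mismatch could have you looking in the wrong place. If that reveals one or two deleted probes, a three-probe minimum filter would explain the missing call. If several probes lie firmly inside the deletion and still read zero, check the aliquot's identity and test it by MLPA.

The fix depends on what you need the assay to do. For exon-level DMD detection, reorder the custom design, add its DMD probes to a 60K backbone in SureDesign, or run MLPA alongside the array. On a custom slide, aim for at least three or four probes in or immediately around each exon. MLPA is usually the simplest choice if DMD referrals are only occasional. A denser catalogue array may help, but check its coverage exon by exon before buying.

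If you only need genome-wide screening, keep the 60Ks and choose a control with a deletion spanning ten or more probes on that design. Record the resolution limit in your validation, and state on reports that small intragenic changes are not excluded.

It's also worth reviewing the patients run since the switch. Anyone referred for a dystrophinopathy, or for another gene that relied on the custom coverage, may need retesting despite a normal array.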